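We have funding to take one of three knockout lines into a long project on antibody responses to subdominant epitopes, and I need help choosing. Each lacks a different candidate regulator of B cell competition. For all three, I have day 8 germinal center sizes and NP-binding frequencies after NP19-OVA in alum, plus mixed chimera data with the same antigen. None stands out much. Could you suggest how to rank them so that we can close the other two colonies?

Keep all three for now, because these data cannot rank them on that property. NP19-OVA leaves carrier-specific cells at a couple of percent or less, so even a line with much stronger dominance can resemble its controls. The chimeras share that ceiling, and they measure whether mutant cells displace normal ones, which need not track the balance between specificities.

Base the choice on a new screen in which NP and OVA responses coexist and take turns leading.

Start by adding 100 mM NP-OSu in DMSO to 10 mg/mL OVA in carbonate buffer at pH 8, at molar ratios near 1:1, 5:1 and 10:1. Leave overnight at room temperature, discard precipitate and dialyze against PBS. Use (A430/4230)/(A280/30590) to find preparations with about 3 and 9 haptens per protein.

Spend your care on the wild-type pilot. Inject 100 µg of each batch intraperitoneally, 1:1 with alum, and examine spleens on day 8. Accept an OVA-led and an NP-led conjugate only if the minority population is comfortably measurable.

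Next, run every line and its controls with both. Make fresh tetramer by holding OVA with about one biotin per molecule and streptavidin-PE, at 4.1:1 molar, on ice for two hours. Split each spleen between tetramer and NP-PE stains, and gate live B220+ Fas+ GL7+ cells. Calculate normally dominant over subdominant frequency for each animal, keeping both frequencies, their sum and germinal center size alongside.

Prioritize a line whose ratio moves consistently under both conjugates. Loss of a restraint should boost OVA in one setting and NP in the other. A line that always favors NP more likely has a repertoire or antigen-specific difference.

Before committing, examine naive precursors, serum IgG1 to each target and OVA epitope masking by ELISA. Then arrange B cell-specific deletion, which may give a weaker effect. Experience with this assay extends to only one gene at day 8, so test later selection and sequence diversity directly in your chosen line.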